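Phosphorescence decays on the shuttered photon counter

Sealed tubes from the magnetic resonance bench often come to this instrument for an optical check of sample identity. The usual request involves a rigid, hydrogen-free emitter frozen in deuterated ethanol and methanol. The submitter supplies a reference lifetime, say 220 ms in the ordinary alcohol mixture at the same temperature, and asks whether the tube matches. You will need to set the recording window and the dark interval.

1. Allow for an afterglow 1.3 to 1.4 times as long as the reference, here up to about 310 ms. The emitter needs no hydrogens for the solvent isotope to matter. When decay totals 4 or 5 s⁻¹, a glass that drains about 1 s⁻¹ less prolongs it appreciably.

2. Record for at least five of these longer lifetimes, about 1.6 s. A window sized from the reference may leave emission in the region used as background, shortening the fit.

3. Begin with 3 s of darkness between excitations, and fit the slow tail with a separately measured background. Use this fitted τ from now on, since the allowance has little evidence behind it and may not suit alcohol glasses.

4. Keep the dark interval at least τ ln(100), which limits survivors to 1%. Double it to verify that lifetime and counts per cycle hold steady.

5. Judge identity only against an authentic sample in the same deuterated mixture, degassed and cooled identically. Otherwise, good material could be rejected for glowing a third too long. State the solvent isotopes on the report.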